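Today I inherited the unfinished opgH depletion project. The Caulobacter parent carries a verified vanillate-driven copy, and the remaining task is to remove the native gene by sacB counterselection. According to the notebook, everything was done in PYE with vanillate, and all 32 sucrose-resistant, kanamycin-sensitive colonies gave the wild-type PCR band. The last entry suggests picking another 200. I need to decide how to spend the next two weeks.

With balanced arms, about half the colonies should be deletions. The chance of missing them all is (1−f)^n, and 0.5^32 is far too small to blame on luck. If the yield is near zero, another 200 picks will only use up polymerase.

The medium is what I need to change. This construction can fail in PYE, even though an established depletion strain looks healthy in PYE with inducer. Periplasmic glucans protect the envelope at low osmolarity, which may matter most during transformation and selection.

I will restart from the parent in M2G with 0.5 mM vanillate at 30°C. That goes for the recovery broth, kanamycin plates, outgrowth, sucrose plates and patches, since any of them could be the bottleneck. Each plating will take around three to five days. Then I will test about 24 candidates with primers outside the arms and spot the hits with and without vanillate.

The support for this is qualitative, so I cannot promise a yield. If nothing turns up, I will recheck the medium and complementation before picking more.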